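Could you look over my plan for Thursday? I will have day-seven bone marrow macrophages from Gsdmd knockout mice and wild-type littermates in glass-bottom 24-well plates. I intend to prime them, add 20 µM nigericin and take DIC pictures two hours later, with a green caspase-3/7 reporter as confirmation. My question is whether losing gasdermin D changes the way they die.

The main change I would make is to score shape after 5 mM ATP. Nigericin can make knockouts balloon like wild-type cells even with apoptotic caspases active, and green signal won't separate them, because pyroptotic cells go green as well. Labs have had mixed results here, so use Thursday to compare both triggers.

Prime both genotypes with 100 ng/mL LPS for three hours. Two hours before triggering, add your reporter and 0.1 µg/mL propidium iodide (PI). Run LPS alone, nigericin, ATP, and ATP plus an NLRP3 inhibitor, which controls for ATP's NLRP3-independent blebbing. Film for several hours from addition, since apoptotic cells burst eventually too. Green appearing about an hour before PI supports apoptosis, though a shorter lead doesn't exclude it.

Stay with nigericin if your knockouts shrink and go green well before PI enters. If nothing goes green, check priming and detection. If green knockouts swell with nigericin but shrink with ATP, and the inhibitor prevents lasting fragmentation, switch to ATP and confine your conclusion to that trigger. With any other pattern, drop shape scoring.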